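# Choosing a lysate to measure pneumococcal carriage antibodies

## Broth lysate understates the response

In a whole-cell-lysate ELISA, how you grow the coating bacteria affects how much antibody you detect. Sera from mice and adult humans colonized with pneumococci generally react weakly with the usual mid-log broth lysate. At equal protein, they react more strongly with biofilm lysate, provided the coating strain forms good biofilms.

A weak signal on broth lysate therefore need not mean a weak response. Broth lysate can also hide a difference between groups of colonized mice, although the evidence for this is thin.

Matching total protein does not solve the problem, because it does not match the amount of each antigen. The likely reason for the gap is that pneumococci colonize the nose as biofilms, inducing antibodies to proteins that broth cultures underrepresent. Alternatively, the biofilm cultures may be richer in those antigens simply because they are older.

## Coat with biofilm lysate too

Whichever explanation holds, test each serum on both lysates in separate wells. The gain depends on the coating strain, so include a strong biofilm former, such as TIGR4, if yours shows little biofilm by crystal violet staining. Use the same coatings for every serum group, including wild-type lysate for both mutant-colonized and wild-type-colonized animals.

These conditions work:

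1. Dilute a culture 1:100 into Todd-Hewitt broth with yeast extract in a 100 mm polystyrene dish. Grow it for 24 hours at 37°C in 5% CO₂.
2. Wash the adherent layer twice, collect it in 1 mL PBS and pellet it. Harvest a separate broth culture at an optical density of 0.3–0.5.
3. Lyse both identically with detergent, measure protein, and coat at 2 µg/mL in PBS overnight at 4°C.
4. Test sera at 1:1,000.

## Beyond mouse and adult carriage

The stronger signal holds for serum IgG and IgA in colonized mice and in middle-aged and older adult carriers. It isn't established for children, vaccination or invasive disease. In those settings, titrate a few sera from each group on both lysates alongside negative control serum. If biofilm lysate raises the signal relative to that control or changes the gap between groups, coating choice matters in your assay.

Broth lysate alone is fine when your question concerns only the antigens of broth-grown cells. For carriage responses, use both coatings by default and report both readouts. Before accepting a null result from broth lysate, retest the stored sera on biofilm lysate.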